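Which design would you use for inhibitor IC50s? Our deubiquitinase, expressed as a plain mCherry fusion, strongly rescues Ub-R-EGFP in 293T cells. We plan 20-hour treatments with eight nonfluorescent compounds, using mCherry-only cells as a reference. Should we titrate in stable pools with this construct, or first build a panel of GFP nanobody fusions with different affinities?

Compound fluorescence is the usual worry, but yours have none. More interesting is that your reference lacks the entire enzyme, so effects of its mere presence could be mistaken for activity. Fly researchers face this when even a targetless RNA hairpin activates the energy sensor AMPK, possibly by occupying the silencing machinery.

With this reporter, the known trouble arises when a tight nanobody pins the enzyme to it: USP7 then protects it without catalysis, and inhibitors seem powerless. Weakened nanobodies exist to cure that. Your fusion has no tether, and an enzyme that rescues well unaided needs none.

Take your first option. Treat the pools with a dilution series for 20 hours, express EGFP relative to untreated cells, and fit your IC50 values.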